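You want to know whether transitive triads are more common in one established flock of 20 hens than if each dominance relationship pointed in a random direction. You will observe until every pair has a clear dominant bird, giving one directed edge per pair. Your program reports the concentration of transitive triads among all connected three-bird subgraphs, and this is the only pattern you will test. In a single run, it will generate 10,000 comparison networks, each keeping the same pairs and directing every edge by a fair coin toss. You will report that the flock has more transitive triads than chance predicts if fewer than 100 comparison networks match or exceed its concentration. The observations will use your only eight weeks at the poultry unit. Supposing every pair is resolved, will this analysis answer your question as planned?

With 20 hens I have 190 pairs and 1,140 sets of three birds. A concentration among connected subgraphs could mislead if some pairs never interacted, because trios with two edges would swell the denominator and those with fewer would drop out. With every pair resolved, though, each trio has three edges and is either transitive or cyclic. The denominator is 1,140 in the flock and in every comparison network, so I am simply comparing counts of transitive triads.

Do the comparison networks represent what I mean by chance? If they preserved the number of birds each hen dominates, I would be in trouble, since those numbers fix the transitive count in a complete network. But tossing a coin for each edge lets them vary, and it is exactly the hypothesis in my question. Triads also share edges, but they do so in the same way in the simulated networks, so the test already allows for that.

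With only eight weeks available, I also care whether one flock can show an effect. Six of the eight ways to direct a trio are transitive, so chance gives an average of 855, with a standard deviation of about 15. My cutoff should fall near 890, or 78 percent, while a roughly linear pecking order would approach 100 percent. I am testing one pattern once at the one percent level, and 10,000 networks estimate a probability near that cutoff to about a tenth of a percentage point. Simulation noise would matter only in a borderline case.

A relationship could reverse after I have scored it, leaving a network that mixes different weeks. Dominance in an established flock is usually stable, however, and one reversal touches only 18 triads, against a margin of about 250 for a perfect hierarchy. A positive result would not tell me why the order arises or whether other flocks share it, but I am asking neither.

I am confident that the analysis answers my question, and I will go ahead as planned.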